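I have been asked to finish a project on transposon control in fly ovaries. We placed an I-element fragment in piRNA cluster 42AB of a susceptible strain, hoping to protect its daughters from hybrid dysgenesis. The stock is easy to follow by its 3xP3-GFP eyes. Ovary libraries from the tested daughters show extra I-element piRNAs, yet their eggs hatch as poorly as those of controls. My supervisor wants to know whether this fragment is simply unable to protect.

Extra reads without protection can arise in two ways. The RNAs may be insufficient, or the strong promoter driving GFP may change how cluster transcripts are made or routed, giving RNAs that are sequenced but inactive. Counting more eggs cannot separate these explanations.

So the marker has to come out first. If it has loxP flanks, I will cross to Cre, recover nonfluorescent chromosomes, cross Cre away, and check by PCR that only the fragment remains. Otherwise I will delete it by editing. Then I will repeat the hatch counts and sequencing on parental, marked, and marker-free lines in one background, letting the marker-free line decide. An unmarked empty insertion will control for disturbing 42AB.

I also want to raise these piRNAs from their native source. Kipferl loss would count only if replicated libraries showed that rise in these daughters' ovaries, and it affects other repeats too.

Marker interference rests on one construct in one cluster, so it may not apply here. If protection still fails with the RNAs elevated, I will report a null for this dose and strain.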